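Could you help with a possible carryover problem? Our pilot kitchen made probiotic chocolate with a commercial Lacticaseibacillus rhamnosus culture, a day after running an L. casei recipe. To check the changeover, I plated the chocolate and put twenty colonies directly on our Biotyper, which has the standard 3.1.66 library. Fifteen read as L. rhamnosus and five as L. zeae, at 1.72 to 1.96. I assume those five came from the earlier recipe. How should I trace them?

Check their identity before tracing anything, because they are probably your intended L. rhamnosus. Directly spotted probiotic colonies of that species often read as L. zeae at 1.7–2.0 on this library, despite its thirteen L. rhamnosus references. Correct calls on neighboring colonies don't rule this out.

1. Review the hit lists and rerun the five with 70% formic acid. L. casei nearly tying L. zeae well above 2.0 would make carryover more credible.
2. Make L. rhamnosus PCR your first test, with primers known to reject L. zeae and L. casei. Include an L. rhamnosus positive control and L. zeae, L. casei and L. paracasei negatives.
3. Corroborate positives with another assay or 16S sequencing.
4. Take amplifiable negatives through L. casei and L. paracasei assays, then housekeeping gene or genome sequencing.
5. Screen pooled growth and chocolate with those two assays, since twenty picks can miss minor carryover and cultures sold as L. casei are often L. paracasei.

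My prediction draws on limited evidence from supplements, so await confirmation before clearing the batch.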